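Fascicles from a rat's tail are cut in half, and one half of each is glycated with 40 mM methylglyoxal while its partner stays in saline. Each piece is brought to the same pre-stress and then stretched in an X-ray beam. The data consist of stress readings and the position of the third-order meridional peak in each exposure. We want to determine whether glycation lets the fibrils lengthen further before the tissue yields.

The third-order peak position q gives D = 6π/q. Suppose a control piece starts at D₀ and gains x by yield, so its strain is x/D₀. Let its glycated partner start shorter by s and yield at a period longer by y. Its strain is then

ε = (x + s + y)/(D₀ − s).

The denominator barely changes, so s and y raise strain almost identically. Since x is a little over 2 nm and methylglyoxal can make s 1–2 nm, strain can nearly double even when y is zero. Dropping the denominator leaves s in place.

We must therefore estimate the terms separately. First obtain s from the paired starting periods. Unless it is negligible beside x, plot stress against absolute D and obtain y from the periods at consistently defined yield. Give both with confidence intervals, and treat percentage strain as secondary.

A constant offset disappears on differentiation, so compare stiffness as the maximum dσ/dD, in MPa/nm, where σ is smoothed fibril stress. Multiplying by the starting period to obtain a modulus restores a small baseline effect.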